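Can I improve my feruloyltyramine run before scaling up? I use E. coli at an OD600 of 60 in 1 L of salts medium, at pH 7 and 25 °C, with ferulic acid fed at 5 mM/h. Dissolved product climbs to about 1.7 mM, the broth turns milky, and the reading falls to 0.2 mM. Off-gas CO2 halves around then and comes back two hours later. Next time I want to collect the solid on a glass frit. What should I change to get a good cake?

Leave the precipitation as it is. A peak of seven to ten times the apparent solubility is normal, and so is a respiration dip that clears within about five hours.

The tempting change is to add pure crystals or old precipitate at feed start. That flattens the peak, but it tends to give a broth that clogs the frit. Respiration may recover more readily, yet it still drops, and the final titer is no better. Seeds may spread growth over many small particles, although that explanation is unconfirmed.

Keep your feed rate, with tyramine in 10% excess. Harvest when respiration falls late in the run and stays down while substrate accumulates. Vacuum-filter that day through 16–40 µm sintered glass, because more than two days in the fridge makes filtration much worse. Wash once or twice with 30–50 mL of 2% HCl, then dry.

The case against seeding rests on little evidence. If your unseeded broth filters badly, you can try seeds beside an unseeded control, comparing filtration time and recovery.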